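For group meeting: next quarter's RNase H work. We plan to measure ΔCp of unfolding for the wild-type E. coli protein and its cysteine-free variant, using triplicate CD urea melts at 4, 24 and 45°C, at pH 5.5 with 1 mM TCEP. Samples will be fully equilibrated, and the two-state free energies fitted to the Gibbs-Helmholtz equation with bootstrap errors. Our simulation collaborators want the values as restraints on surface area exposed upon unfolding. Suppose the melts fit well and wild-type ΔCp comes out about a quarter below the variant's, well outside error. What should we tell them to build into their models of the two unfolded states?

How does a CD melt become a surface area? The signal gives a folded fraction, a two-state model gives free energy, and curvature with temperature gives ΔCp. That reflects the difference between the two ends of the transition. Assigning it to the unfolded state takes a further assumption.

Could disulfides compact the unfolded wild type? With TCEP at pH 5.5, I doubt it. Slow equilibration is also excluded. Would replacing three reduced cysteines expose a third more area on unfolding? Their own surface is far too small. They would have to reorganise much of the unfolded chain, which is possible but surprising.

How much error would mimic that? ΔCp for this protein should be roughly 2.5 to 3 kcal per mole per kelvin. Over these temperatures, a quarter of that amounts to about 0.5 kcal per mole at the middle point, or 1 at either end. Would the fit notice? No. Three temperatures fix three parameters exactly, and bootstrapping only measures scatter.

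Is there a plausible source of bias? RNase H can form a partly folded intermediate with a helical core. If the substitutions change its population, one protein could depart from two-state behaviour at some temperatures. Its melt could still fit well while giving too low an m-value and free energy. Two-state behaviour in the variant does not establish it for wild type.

Which point would be wrong? A flatter curve needs the middle too low or an end too high, and three temperatures cannot say which. The rest is known only from experiment, and the evidence is limited. Below about 15°C, wild-type apparent free energy levels off instead of falling, even with TCEP and full equilibration. The effect depends on one cysteine, so the variant behaves normally. A 4°C point therefore sits too high and can lower ΔCp by about the amount you describe.

How would I test that? Run duplicate melts of both proteins at 15, 25, 35, 42 and 50°C, provided the native baselines hold. Fit those alone, then compare the 4°C values with the extrapolated curves.

What would each outcome mean? If wild type lies roughly 1 kcal per mole above its curve and its ΔCp rises towards the variant's, the cold point made the gap, and should be excluded with the reason stated. If the cold value follows the curve, keep it, because it constrains the curvature well. Only a gap that survives in the warmer fit deserves a structural explanation.

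Tell the collaborators to build in no difference between the unfolded states for now. The low wild-type value is probably a cold artefact, and their restraints should wait for the refit.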